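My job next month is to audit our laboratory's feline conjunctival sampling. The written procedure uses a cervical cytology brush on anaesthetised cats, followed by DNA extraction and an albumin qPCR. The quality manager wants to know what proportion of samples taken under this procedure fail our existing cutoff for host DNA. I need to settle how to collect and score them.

If I were choosing a device for yield, I would think twice about the brush, since a small flocked swab can recover several times more host DNA from healthy, anaesthetised cats' eyes. Here, though, the brush procedure is the very thing being measured. Changing devices would give me the failure rate of a procedure we don't use. I will collect consecutive samples with the brush exactly as written, apply the existing cutoff, and report failures divided by total samples, with a confidence interval.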